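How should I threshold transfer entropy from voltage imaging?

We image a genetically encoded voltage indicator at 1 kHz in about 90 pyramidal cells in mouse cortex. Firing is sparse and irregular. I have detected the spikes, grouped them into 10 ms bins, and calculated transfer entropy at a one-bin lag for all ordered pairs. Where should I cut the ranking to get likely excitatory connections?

Best answer: Split the ranking by correlation sign before cutting it. Whether spikes come from cameras or electrodes, transfer entropy also rewards predicting silence, so anticorrelated, mostly unconnected pairs can rank highly even among pyramidal cells.

Correlate each source's binary train with its target's one bin later, keep only positive pairs, and choose your cutoff in simulations resembling your recording. If spike timing is precise and delays vary, first scan lags in 1 ms bins and read the sign at each cross-correlation peak, since the wrong lag can make real synapses negative. That combination is untested, so simulate it too.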